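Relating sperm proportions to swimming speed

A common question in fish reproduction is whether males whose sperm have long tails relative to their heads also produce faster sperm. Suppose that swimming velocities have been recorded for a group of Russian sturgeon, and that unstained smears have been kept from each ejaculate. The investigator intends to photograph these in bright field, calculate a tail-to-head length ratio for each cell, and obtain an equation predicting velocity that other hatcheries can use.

The equation depends first on the choice of stain. Diff-Quik enlarges the sperm heads of this species in spite of fixation, and plain eosin also causes swelling. Brief exposure preserves the head at the cost of visibility. Any gain in head length lowers the ratio, as does an unseen tail tip. Treating all slides alike leaves these errors in place, and no established correction factor exists.

Prepare the smears with Spermac, which displays head and tail together and agrees closely with electron microscopy. Fix for 5 minutes, air-dry for 15 minutes at 37 °C, and stain for 1 minute in each of solutions A, B and C, with a tap-water wash after each. Photograph the dried slides at 1000×.

Because validation is limited, examine the first slides for rounded heads and for tails well short of about 50 µm. Then, for about 30 cells per male, calculate:

Ratio = (tail length including midpiece) / (head length including acrosome)

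Average the ratios within each male, and regress velocity on those averages.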